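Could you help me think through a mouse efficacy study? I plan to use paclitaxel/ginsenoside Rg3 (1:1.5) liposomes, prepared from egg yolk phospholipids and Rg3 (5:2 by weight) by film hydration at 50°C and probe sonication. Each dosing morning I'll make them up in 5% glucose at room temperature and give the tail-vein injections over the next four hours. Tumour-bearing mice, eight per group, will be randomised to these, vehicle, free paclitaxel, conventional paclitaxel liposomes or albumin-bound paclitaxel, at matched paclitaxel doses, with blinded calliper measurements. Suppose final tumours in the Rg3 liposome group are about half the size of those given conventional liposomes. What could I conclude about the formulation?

I picture one liposome on a dosing morning. It enters isotonic, nearly salt-free glucose and sits at room temperature for up to four hours, colliding with its neighbours. Could it aggregate or fuse? There is little salt to screen its surface charge and no added calcium to bridge membranes, while the hydrated lipid headgroups and Rg3 sugars resist close contact. Egg phospholipid is well above its phase transition, so it passes through no leaky transition on the bench. Changing its distribution in the mouse would take substantial growth in size, which is unlikely over a few hours in this ordinary liposome diluent. Its paclitaxel also strongly prefers the bilayer to water. A size reading at zero and four hours would document this, but I expect the last mouse to receive much the same particles as the first.

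Next it enters the blood, where the accompanying glucose might compete with any uptake that Rg3 promotes through glucose transporters. An injection of roughly 0.2 mL carries 10 mg of glucose, enough for a temporary rise in blood sugar. That is cleared much sooner than liposomes accumulate in a tumour, and competition would tend to shrink the advantage, so it does not explain a halving.

Finally, the tumour encounters both paclitaxel and Rg3, at one and a half times the paclitaxel dose. Rg3 could alter delivery, act on tumour or immune cells, or do both. That matters for explaining the benefit, but Rg3 is part of the formulation I am testing.

I would conclude that, at the same paclitaxel dose and schedule, the Rg3 formulation controls tumour growth better than conventional liposomes in this model, giving final tumours about half the size. Superiority over free or albumin-bound paclitaxel rests on those arms' own results. Claiming targeting or synergy would need further evidence, such as tumour drug levels and an Rg3-only liposome arm.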